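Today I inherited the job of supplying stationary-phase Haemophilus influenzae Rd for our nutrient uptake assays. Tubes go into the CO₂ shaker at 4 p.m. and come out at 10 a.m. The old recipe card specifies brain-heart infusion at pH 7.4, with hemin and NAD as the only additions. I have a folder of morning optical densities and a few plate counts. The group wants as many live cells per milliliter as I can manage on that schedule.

What I need is survival at hour 18, and the optical densities cannot tell me that because they include dead cells. The culture acidifies overnight, so a comfortable starting pH may make for a poor finish. My instinct is to try 7.7, but that is too timid. This organism grows well from pH 9.0, and I can hope for roughly four times the live count.

I'll autoclave and cool the broth, titrate portions to 7.5, 8.5 and 9.0 with 1 M NaOH, and filter them at 0.22 µm. Hemin at 10 µg/ml and NAD at 2 µg/ml will go in at the last moment, as NAD breaks down in alkali. Equally inoculated 5 ml cultures will get 37 °C, 5% CO₂ and 200 rpm.

On three mornings, I'll read the final pH and plate at ten, then keep the condition with the highest colonies × dilution factor ÷ ml plated. The evidence is too slim to call 9.0 the optimum, and I still need to check that the change leaves our uptake assay unaffected.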